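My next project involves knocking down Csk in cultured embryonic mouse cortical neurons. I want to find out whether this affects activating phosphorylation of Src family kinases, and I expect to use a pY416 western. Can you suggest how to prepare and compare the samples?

Collect a surface-protein pull-down and its input from every culture. Two days after transfection and plating, Csk knockdown puts a greater share of pY416 in that pull-down, yet whole lysates look almost like controls.

Incubate intact knockdown and scrambled cultures in PBS containing 0.5 mg/mL sulfo-NHS-biotin for 30 minutes at 4°C, followed by two quenches in PBS with 50 mM glycine. Extract for an hour on ice in 20 mM Tris pH 7.5, 150 mM NaCl and 1% Triton X-100 with EDTA-free protease and phosphatase inhibitors. Use no SDS, or the kinases will detach from the labeled proteins.

Sonicate, clear at 5,000 × g for five minutes at 4°C, and set aside the input. Mix the rest with 1% streptavidin-Sepharose slurry for an hour at 4°C, then wash in 50 mM Tris, 150 mM NaCl and 2 M urea.

Probe both on one membrane. Given equal labeling, capture and loaded proportions, a higher pull-down-to-input ratio shows a larger surface-associated share of active kinase. Report it together with both underlying signals.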